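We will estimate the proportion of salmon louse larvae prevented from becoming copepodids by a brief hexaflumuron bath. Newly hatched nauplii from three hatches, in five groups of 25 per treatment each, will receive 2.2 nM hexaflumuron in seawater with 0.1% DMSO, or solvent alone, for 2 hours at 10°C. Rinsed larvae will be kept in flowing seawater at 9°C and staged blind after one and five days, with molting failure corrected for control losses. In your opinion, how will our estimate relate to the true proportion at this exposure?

The solvent controls share the DMSO, handling, rinsing and hatch quality, so the question is which errors could affect only the treated larvae.

One is delay. At 9°C, larvae need roughly four to four and a half days to become copepodids, so day five leaves a modest margin. If treated larvae were merely slower, you would count them as prevented, and the control correction would not remove that error. However, hexaflumuron disrupts chitin deposition, so affected larvae typically attempt the molt and become trapped, deformed or die. Substantial bias would require many healthy, late nauplii in the treated groups, which is unlikely and would be visible at staging. If you see them, keep them another day or two.

Another is sorption, since 2.2 nM is only about 1 µg/L of a very hydrophobic compound. Loss to vessel walls would lower the dose, with no equivalent error in controls. Over two hours in fresh solution, preferably in glass, this should be modest, though you should call the concentration nominal. Rinsing and flowing water minimise continued bath exposure, while drug retained inside larvae is part of the effect you want.

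I would expect your estimate to be close to the true proportion, with no large bias in either direction. Calculate it within each hatch as one minus the ratio of treated to control copepodid yield at day five. Use the starting 25 as each group's denominator, so that larvae that die and disintegrate still count as failures.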